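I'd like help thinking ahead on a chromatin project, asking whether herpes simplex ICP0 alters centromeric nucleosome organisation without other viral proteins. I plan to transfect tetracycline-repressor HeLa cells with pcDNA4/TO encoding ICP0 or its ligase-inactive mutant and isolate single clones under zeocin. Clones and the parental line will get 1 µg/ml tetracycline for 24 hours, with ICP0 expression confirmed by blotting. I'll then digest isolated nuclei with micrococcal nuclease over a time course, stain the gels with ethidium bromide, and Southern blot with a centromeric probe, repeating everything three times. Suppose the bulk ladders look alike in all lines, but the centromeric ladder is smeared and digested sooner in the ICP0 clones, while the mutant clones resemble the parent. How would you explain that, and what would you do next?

Let's imagine that our conclusion proves wrong despite good blots and a normal mutant ladder, and trace back. One step we haven't watched is the weeks of clone selection. If the promoter leaked, ICP0 could have altered centromeres before we added tetracycline, and comparison with the parent wouldn't tell us when the change arose.

How much leak would we need? It would have to disrupt a large share of centromeric chromatin in cells that kept dividing well enough to form clones. Sustained centromere damage causes missegregation and poor growth, so selection favours tightly repressed clones. Some leak is plausible, but that much is unlikely. Even then, the cause would still be ligase-active ICP0, and we would mainly have the timing wrong. An unrelated clonal quirk is also unlikely to appear in several ICP0 clones while sparing the mutants.

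We should also consider the induction period, because ICP0 can stall cells in mitosis and eventually kill them. However, general degradation or uneven nuclease digestion should disturb the bulk ladder too, and it is unchanged on the same gel. Mitotic chromosomes keep their nucleosomes, so arrest alone is a poor explanation for this smear.

We would therefore conclude that ICP0, without other viral proteins, makes centromeric chromatin more accessible and less regularly organised, and that this requires its ligase activity. The likeliest mechanism is proteasomal loss of centromere proteins such as CENP-A, CENP-B and CENP-C, although the ladder alone doesn't prove nucleosome eviction.

Next we would run an induction time course, including uninduced clones, which we expect to resemble the parent. We would follow those proteins by blotting and immunofluorescence, test whether MG132 during a short induction preserves the ladder, and use CENP-A and H3 ChIP to distinguish loss from rearrangement. Reprobing for a non-centromeric repeat would show how selective the effect is.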